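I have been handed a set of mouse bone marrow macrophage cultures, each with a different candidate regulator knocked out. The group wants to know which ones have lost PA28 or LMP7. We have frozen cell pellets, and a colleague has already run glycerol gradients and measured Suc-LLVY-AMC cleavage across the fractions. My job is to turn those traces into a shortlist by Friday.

My instinct is to rank the peaks, but that could discard real hits. Macrophages can lose PA28α/β and keep nearly all their gradient activity. Without LMP7, standard β5 fills in, and labs disagree, for unknown reasons, on whether cleavage falls, holds or rises.

So I will blot every culture for PA28β and LMP7, including those with ordinary traces, and build the shortlist from the bands. Since findings elsewhere may not carry over, I first need wild-type, PA28-knockout and LMP7-knockout cells run through our preparation. Their separation and replicate scatter will set my cutoffs.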